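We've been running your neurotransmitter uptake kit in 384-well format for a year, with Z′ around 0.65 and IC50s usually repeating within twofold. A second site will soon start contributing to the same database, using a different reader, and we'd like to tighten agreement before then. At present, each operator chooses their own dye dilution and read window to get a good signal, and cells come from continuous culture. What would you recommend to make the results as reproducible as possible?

The biggest gains will come from fixing one dye concentration and read window, and replacing continuous culture with a shared bank of assay-ready frozen cells. Your performance is already good, but optimizing for signal can shift IC50s without hurting Z′.

1. Choose the dye concentration and timing in one experiment. Read three or four dilutions kinetically for 30 to 60 minutes, then take the lowest concentration and earliest linear window that keep Z′ around 0.6. Use the slope over that window. Diluting the reagent also dilutes the masking dye, so watch the background.
2. Freeze one large batch of cells per transporter, since expression drifts with passage and confluence. Fix the seeding density and recovery time, starting around 12,500 to 20,000 cells per well overnight on poly-D-lysine. If thawed cells perform poorly, use a shared bank with a narrow passage range.
3. Standardize compound handling, including DMSO concentration, plate type, buffer, temperature and preincubation, for example 30 minutes at 37°C. Share kit lots where possible, and overlap old and new lots.
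4. Qualify both readers using bottom reading and comparable wavelengths. Confirm a linear response with a fluorescent standard, then lock each instrument's gain separately. Raw fluorescence values need not match.
5. Put vehicle wells, fully blocked wells and a reference curve on every plate, such as nisoxetine for NET, fluoxetine for SERT or GBR 12909 for DAT. Normalize within plates, use the same fitting rules, and chart reference pIC50s for drift.
6. Before pooling data, test 15 to 20 compounds spanning your potency range on three days at each site. Reasonable targets are a mean site difference within 0.15 log units and most compounds within twofold.

If the sites disagree, exchange prepared compound plates first to separate dilution errors from cell or reader effects. Record site, cell batch, kit lot and protocol version in the database, so older results remain distinguishable.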